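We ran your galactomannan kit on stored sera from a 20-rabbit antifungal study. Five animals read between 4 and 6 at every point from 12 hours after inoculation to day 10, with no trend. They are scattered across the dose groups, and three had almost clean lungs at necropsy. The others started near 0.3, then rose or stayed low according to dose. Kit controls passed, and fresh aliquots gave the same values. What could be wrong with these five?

My best bet is that these five were positive before inoculation. Some uninfected rabbits have persistently high serum galactomannan, which mimics treatment failure. Twelve hours is too early for such values from pulmonary infection, and 4 to 6 may be the assay's ceiling, which would hide any trend.

Start by running pre-inoculation sera from all five, alongside a few later samples diluted 1:10 and 1:100 in negative rabbit serum. A high baseline shows that the signal predates infection. A negative baseline points to something introduced at or after inoculation, so check whether they shared an inoculation session or inoculum preparation. Without baselines, rely on the dilutions and treatment records.

The source is uncertain, but candidates are:

- Something they received. Check feed, bedding, fluids, flushes and antibiotics, particularly gluconate-containing fluids, piperacillin-tazobactam and amoxicillin-clavulanate. Test those lots and replace any that react.
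- A contaminated or colonized catheter. Compare catheter and ear vein blood next time, and culture the tips.
- Contamination during collection or storage, which fresh aliquots from the same tube would share. Test unused tubes and any independently stored samples.

Exclude galactomannan data from any baseline-positive animal, blind to treatment, but keep its pharmacokinetic data. Subtracting the baseline is unreliable near saturation. Use lung culture, qPCR or histology for these five, and report galactomannan results with and without them.

Next time, screen before catheter surgery and again within a day before inoculation. Read the results before randomizing, while you can still replace rabbits that stay above your preset cutoff (start from 0.5) on a fresh sample.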